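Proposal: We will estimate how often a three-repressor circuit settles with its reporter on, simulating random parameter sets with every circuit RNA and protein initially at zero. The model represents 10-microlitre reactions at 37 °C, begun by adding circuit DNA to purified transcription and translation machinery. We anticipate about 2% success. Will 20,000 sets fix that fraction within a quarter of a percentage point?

Review: Precision is useful only if the fraction is unbiased, and here a network with several stable states starts empty. When real regulators are already present, their simulated build-up creates an artificial transient that can select the wrong state. In fly segment polarity models, zeroing the previously expressed ci and ptc products can cut success about sixfold, so their steady state should be solved for each parameter set.

That bias requires something to have been expressed beforehand. Your purified mixture contains no circuit products until the DNA arrives, so the race between accumulating repressors belongs to the real experiment. Keep the zeros. At 2% success, 20,000 independent sets give a 95% interval of about 0.2 percentage points either way, which meets your target. Run the screen at that size.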